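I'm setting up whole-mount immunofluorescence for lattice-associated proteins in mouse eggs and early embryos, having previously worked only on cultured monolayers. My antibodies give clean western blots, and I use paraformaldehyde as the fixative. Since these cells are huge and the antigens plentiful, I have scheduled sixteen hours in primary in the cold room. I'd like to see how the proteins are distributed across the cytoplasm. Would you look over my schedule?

Cut the primary to one hour at room temperature, and start it on the day you fix. Sixteen hours sounds helpful for penetration, but with PADI6 and MATER it can leave an artificial bright shell around an empty-looking center. Elapsed time is the main driver, so overnight blocking or storage causes the same trouble.

In the morning, fix fresh cells in 4% paraformaldehyde and permeabilize in 0.5% Triton X-100, allowing half an hour each with a wash between. Follow with three five-minute washes in PBS containing 1% BSA and 0.5% normal serum, then the primary. After lunch, wash, give an hour of secondary, wash, and mount.

Should you run late, stop after the primary and refrigerate the cells in buffer overnight. If an antibody demands long incubation, fix in 10% neutral buffered formalin, expecting only partial recovery of interior signal.

Experience elsewhere is mixed, and your targets may behave differently. For each, compare promptly stained cells with siblings held overnight first. If edge brightness divided by interior brightness climbs with the delay, it is an artifact. Verify any peripheral enrichment on sections.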